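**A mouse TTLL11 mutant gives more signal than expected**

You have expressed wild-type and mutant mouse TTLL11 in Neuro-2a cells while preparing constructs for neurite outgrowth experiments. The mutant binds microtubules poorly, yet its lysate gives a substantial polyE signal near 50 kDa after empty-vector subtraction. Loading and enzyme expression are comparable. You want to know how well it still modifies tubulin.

**Possible cause.** Some signal may belong to another protein, since polyE detects glutamate chains wherever they occur. In HEK293T cells, an unidentified TTLL11 substrate migrates between α- and β-tubulin and remains modified by binding-defective mutants. Neither empty-vector nor dead-enzyme subtraction removes it. This rests on qualitative overexpression blots, so establish the pattern in Neuro-2a yourself.

**Remedy.** Rerun wild type, mutant, empty vector and a catalytically dead control at loads within the linear range. Use a 10% gel with 74:1 acrylamide:bis, 375 mM Tris at pH 9 and 0.1% tubulin-separating SDS, such as Sigma L5750. Most importantly, locate α and β with their own antibodies on the polyE membrane. The first band below α need not be β.

Box each tubulin and any intervening band separately. Calculate R as β polyE divided by total tubulin, then report (R_mutant − R_empty)/(R_wild-type − R_empty). Assess α separately if it responds in your cells. Losing tubulin signal while keeping a middle band suggests defective microtubule recognition. Confirm important findings with purified components.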